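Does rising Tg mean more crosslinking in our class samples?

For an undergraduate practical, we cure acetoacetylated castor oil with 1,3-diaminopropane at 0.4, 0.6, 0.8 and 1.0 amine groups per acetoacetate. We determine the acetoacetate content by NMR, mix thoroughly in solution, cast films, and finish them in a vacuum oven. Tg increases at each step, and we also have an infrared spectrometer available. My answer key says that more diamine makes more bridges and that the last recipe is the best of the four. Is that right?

Check the feed range against stoichiometry first. Yours ends at one amine group per acetoacetate, so none of the films has excess diamine, and your answer key stands.

The range matters because surplus 1,3-diaminopropane leaves many molecules anchored at just one end. The free end can apparently add to its own enamine, closing an aminal ring of n + 3 atoms for a spacer of n, which here makes six. Such rings join no chains and seem to withstand vacuum heating, so Tg declines in overfed films. The evidence for that mechanism is indirect. In your well-mixed films, however, there is an acetoacetate available for every amine, and you are on the ordinary rising part of the curve.

Have the class proceed as usual:

1. Calculate the feed as twice the moles of diamine divided by the moles of acetoacetate. The last recipe takes 0.5 mol of diamine per mole of acetoacetate.
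2. Collect infrared spectra before and after the vacuum oven. With increasing feed, enamine bands near 1649 and 1597 cm⁻¹ should grow as the ketoester bands at 1739 and 1714 cm⁻¹ weaken. The oil's own ester groups will still absorb near 1739.
3. Measure every Tg with the same thermal program, and report the transition width beside the midpoint.
4. Swell weighed pieces in a good solvent. Better connected films should swell less and lose less soluble material, while the leanest may simply dissolve. This tests connectivity, which a nitrogen analysis cannot do.
5. Choose 1.0 as the best of these feeds for high Tg, and keep the conclusion within the measured range.

Students with access to fast scanning calorimetry could also look for an exchange endotherm above Tg, cooling at 0.005–0.1 K/s and heating at 50–1000 K/s, but your question does not require it.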